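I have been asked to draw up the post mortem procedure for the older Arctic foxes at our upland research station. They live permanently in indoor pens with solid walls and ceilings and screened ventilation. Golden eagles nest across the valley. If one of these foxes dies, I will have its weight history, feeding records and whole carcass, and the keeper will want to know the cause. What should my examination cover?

The nesting eagles make me think first of captive Arctic foxes kept under open sky. Some of those killed by golden eagles have no skull wounds, only punctures over the shoulders and the back of the neck, and some have feathers between the jaws. For an outdoor death I would skin that region and search the mouth, following up any feathers without taking them as a verdict.

These animals, though, never leave a closed building. An eagle cannot reach them, alive or dead, so there is no hidden eagle kill for an ordinary examination to overlook. I have no reason to add feather identification or a special search for talon marks.

What I need is the normal sequence. I will read the clinical and feeding history, weigh the body, assess its condition, and inspect the coat, teeth and mouth. Then I will open the chest and abdomen, examine the organs, and take samples for histology and culture as the findings indicate. I will adopt our routine post mortem form unchanged.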